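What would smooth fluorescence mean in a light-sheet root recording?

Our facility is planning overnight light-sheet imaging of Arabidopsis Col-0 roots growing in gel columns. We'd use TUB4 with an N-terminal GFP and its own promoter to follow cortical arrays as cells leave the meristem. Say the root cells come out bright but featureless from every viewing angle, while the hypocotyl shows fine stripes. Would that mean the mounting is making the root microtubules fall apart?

Best answer: You would expect that picture even with perfectly healthy roots. Wild-type GFP-TUB4 driven by its own promoter marks cortical microtubules in the shoot and stays cytosolic in the root. That holds on a light sheet just as on a confocal, and neither remounting nor deconvolution will recover filaments that aren't labelled.

To check your mounting, grow siblings the same way and stain their roots with anti-tubulin. If the arrays are intact, your bright, smooth GFP points to poor incorporation.

The cure is to change Thr166 of TUB4 to alanine. Aspartate doesn't help. Keep your N-terminal GFP and TUB4 promoter, as driving the fusion from 35S can harm growth and survival. This gives strongly labelled root microtubules in Columbia, though other facility users shouldn't assume it will rescue different tubulins, tags or species.

Before the long recordings, compare the new line's root elongation and twisting with plain Col-0, and verify its dynamics using an independent marker. Then run your overnight sessions with the T166A line.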